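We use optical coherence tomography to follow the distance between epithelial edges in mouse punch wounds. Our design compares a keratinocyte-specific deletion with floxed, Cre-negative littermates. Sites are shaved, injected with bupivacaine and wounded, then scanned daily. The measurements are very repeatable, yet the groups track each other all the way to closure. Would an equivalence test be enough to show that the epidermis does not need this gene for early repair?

It could establish equivalence only under bupivacaine. Injected locally, that drug can retard closure for several days and remove an advantage your controls would otherwise show, even if the edges finally meet on the usual day. No scanner can recover a difference that the procedure has removed.

Put your next animals into a saline comparison. Within each genotype, randomly assign saline or bupivacaine, operate concurrently, and settle on replacement analgesia for all arms with your veterinarian.

Divide each edge distance by its day 0 value and integrate through day 5 using the trapezoid rule, giving one score per mouse. Calculate deleted minus control for each injection, then subtract the bupivacaine difference from the saline difference. Power the experiment for that quantity and report its confidence interval. Controls that lag under the drug, with the genotypes converging, would indicate a masked effect.

Reports on this are inconsistent, and it may not hold for your line, which is why you should check directly. Meanwhile, describe the gene's contribution as unsettled because bupivacaine may have obscured it.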